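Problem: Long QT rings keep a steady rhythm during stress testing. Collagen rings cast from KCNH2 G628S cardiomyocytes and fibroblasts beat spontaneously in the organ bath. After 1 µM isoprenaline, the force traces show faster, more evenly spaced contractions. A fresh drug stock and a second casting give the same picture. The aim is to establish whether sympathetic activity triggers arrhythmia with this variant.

Likely cause: The trigger may be missing. Sympathetic neurons with KCNH2 variants can fire excessively and provoke propranolol-resistant irregularity, whereas bath isoprenaline can regularize the same tissue.

Remedy: Fuse a day-40 G628S sympathetic organoid to each ring and culture for six weeks. Take a baseline, apply 100 nM atropine to block muscarinic input, and introduce 30 µM nicotine during acquisition. Score interval variability within the first 30 seconds against baseline and all-control tissues. Cast spares, because roughly a third may not respond. Few variants have been examined, so yours may behave differently.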